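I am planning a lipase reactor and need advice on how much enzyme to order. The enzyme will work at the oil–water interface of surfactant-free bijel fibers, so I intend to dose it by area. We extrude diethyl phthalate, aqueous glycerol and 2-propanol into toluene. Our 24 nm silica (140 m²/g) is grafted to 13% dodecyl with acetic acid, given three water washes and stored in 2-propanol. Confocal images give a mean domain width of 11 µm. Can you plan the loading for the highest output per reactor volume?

Your order depends on an area that can probably be increased about tenfold, so settle the structure first. Three washes leave this silica near pH 3, and storage in alcohol preserves the effect. More ionized particles give far finer networks. Contact angles scarcely show the difference, and the usual argument that charge impedes adsorption predicts the reverse.

1. Graft fresh silica at 70 °C in ethanol, water and acetic acid. Moles of silane equal target fraction × mass × specific area × silanol density / Avogadro's number. Assuming 4 silanols/nm², use 0.12 mmol/g for 13% and 0.16 mmol/g for 17%.
2. Spin down and resuspend each batch in water three times.
3. Make the decisive change now, by bringing portions to pH 7 and pH 8 with 0.1 M NaOH. Dose by the meter, remembering that silica dissolves above pH 10. Your likeliest candidates are 13% at pH 8 and 17% at pH 7.
4. Spin down and resuspend twice in 2-propanol, to 30–40 wt%. The particles should stay close to their original size, with modestly more negative mobility than your old stock.
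5. Make precursors with 16 wt% particles. By volume, the liquids should be about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%). Extrude into toluene.
6. Map pore size from core to rim, including any large water cavities. If you image in hexane, add 5 vol% pentanol and saturate it with cetyltrimethylammonium bromide to keep the fibers intact. Keep those specimens out of the reactor.
7. Estimate area per volume from the new images. Multiply it by total fiber volume and your intended enzyme mass per area to get the order.

These conditions are specific to one silica and liquid system. Lipase and substrate may alter the interface, so recheck the grid with both present, and measure activity at small scale before buying in bulk.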